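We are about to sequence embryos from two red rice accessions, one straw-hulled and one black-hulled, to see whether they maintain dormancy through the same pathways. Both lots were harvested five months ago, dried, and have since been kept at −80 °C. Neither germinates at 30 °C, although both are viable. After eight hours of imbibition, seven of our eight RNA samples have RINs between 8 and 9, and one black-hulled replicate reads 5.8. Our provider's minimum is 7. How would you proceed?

Re-extract the low sample and keep the minimum of 7. A lower threshold is worth arranging when one group has been afterripened for months in warm, dry conditions, which can reduce RIN by about two units across its replicates. Your lots spent those months at −80 °C and both remain dormant, so that cause is absent. One poor value among otherwise intact replicates most likely reflects handling or extraction. Prepare that replicate again from spare seeds imbibed the same way, confirm that it passes, and submit all eight for standard library preparation.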